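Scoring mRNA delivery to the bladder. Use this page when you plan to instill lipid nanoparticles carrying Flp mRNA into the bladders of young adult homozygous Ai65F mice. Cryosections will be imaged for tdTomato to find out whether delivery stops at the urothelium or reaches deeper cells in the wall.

A quick score would mistake red vessels for deep delivery. Many Ai65F bladder vessels are red without Flp, an observation that is consistent but so far only visual.

1. Image untreated homozygous littermates at identical settings, because they reveal the reporter's own labeling.
2. Include wild-type bladder to identify autofluorescence.
3. Assay red and dark cells for Flp mRNA soon after dosing, since color alone may not track delivery.
4. Credit the particles only with label that untreated mice lack. Shared vessel signal is probably background, so omit it unless the independent assay shows delivery there.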